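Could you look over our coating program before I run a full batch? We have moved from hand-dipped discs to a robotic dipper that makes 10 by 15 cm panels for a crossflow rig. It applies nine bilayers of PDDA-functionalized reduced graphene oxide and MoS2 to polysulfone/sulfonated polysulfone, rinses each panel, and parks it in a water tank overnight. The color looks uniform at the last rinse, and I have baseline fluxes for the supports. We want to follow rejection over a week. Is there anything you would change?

Stop the robot before the tank, because a coating that has never dried can peel away underwater. Move each rinsed panel to a 60 °C oven for 10 minutes, and immerse it afterward. Don't let it dry through, or the support's pores will collapse. With your nanosheet polycation, you should sacrifice only around a fifth of the permeability. This advice rests on visual evidence at a single oven setting, so first soak treated and untreated offcuts and look for loose brown film. Then use the mildest drying that prevents shedding.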